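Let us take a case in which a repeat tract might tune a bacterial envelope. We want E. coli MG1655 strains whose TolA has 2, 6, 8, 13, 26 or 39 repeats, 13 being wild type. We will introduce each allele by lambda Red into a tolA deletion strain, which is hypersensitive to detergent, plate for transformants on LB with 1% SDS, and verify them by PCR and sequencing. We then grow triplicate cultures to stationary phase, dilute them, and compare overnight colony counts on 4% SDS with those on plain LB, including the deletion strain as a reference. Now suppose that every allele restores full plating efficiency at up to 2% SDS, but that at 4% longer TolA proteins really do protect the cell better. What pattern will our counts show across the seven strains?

A colony on 4% SDS records a cell whose envelope withstood the detergent well enough to keep dividing. Dividing by the count on plain LB removes differences in culture density, leaving plating efficiency. If repeat length did nothing, all six alleles would give about the same efficiency, with only the deletion standing apart.

An unrelated tolerance mutation picked up during construction could imitate or hide a length effect, and triplicate cultures of one clone would all share it. To matter, however, it would have to be present in the clone chosen. Every allele already gives full plating efficiency at 1% SDS, so a correct recombinant needs no further mutation to form a colony, and selection gives a rare double mutant little advantage. Suppressors that rescue the deletion strain without restoring tolA may appear, but PCR and sequencing reject them. For hitchhiking mutations to line up with repeat number across six strains is less likely still.

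The repeats could also expand or contract during growth. Such variants should remain a tiny minority in an overnight culture, and would affect the counts only if a strain's own survival were extremely low.

The counts should therefore show the real length effect. All seven strains will grow on plain LB, while the deletion will give few or no colonies on 4% SDS. Among the others, plating efficiency will be lowest with 2 repeats and rise through 6, 8 and the wild-type 13 to the highest values at 26 and 39, although neighbouring lengths may be too close to separate.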